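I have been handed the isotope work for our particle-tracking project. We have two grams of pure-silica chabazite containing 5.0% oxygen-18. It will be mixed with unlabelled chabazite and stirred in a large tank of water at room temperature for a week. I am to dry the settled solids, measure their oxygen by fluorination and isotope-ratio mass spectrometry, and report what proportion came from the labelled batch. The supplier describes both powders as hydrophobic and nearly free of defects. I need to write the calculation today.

My calculation needs the tracer's enrichment at the end of the week, and I cannot assume that it will still be 5.0%. Hydrophobicity keeps the pores from filling, but small amounts of water still enter and swap oxygen with the framework as bonds break and re-form. Using a mass spectrometer does nothing to change that chemistry.

First, I will estimate the effect. The exchanged fraction is f = (x − x0)/(xw − x0), where x0 and x are the solid's initial and final isotope fractions and xw is that of the excess water, about 0.2%. For stirred chabazite, I should allow for losing up to about half the excess label. With f = 0.5, my tracer would end at 2.6%, and using the supplier's value would halve my answer. The size of that loss is inferred from limited uptake evidence, so I need my own value.

Second, I will keep the stock dry and put a small portion of pure tracer through the same duration, agitation and drying as the tank samples. Shaking a vial will not do, because shaking can give less exchange than stirring. Nor can I multiply a one-day result by seven, since exchange can level off.

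Third, I will dry everything thoroughly so that retained water is not counted as framework oxygen. I will measure untreated tracer, treated tracer and treated unlabelled powder against known standards, and calculate f.

Fourth, I will calculate the tracer proportion as (xs − xb)/(x − xb), where xs is the settled sample, xb is the treated unlabelled powder and x is the treated tracer. I will carry the uncertainty in x through to the answer.

Finally, I will check damage separately by diffraction and 29Si NMR. Even perfect agreement with the starting material would not show that the label survived. If too little remains for a precise answer, I will ask for a different tracer before we commit the batch.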